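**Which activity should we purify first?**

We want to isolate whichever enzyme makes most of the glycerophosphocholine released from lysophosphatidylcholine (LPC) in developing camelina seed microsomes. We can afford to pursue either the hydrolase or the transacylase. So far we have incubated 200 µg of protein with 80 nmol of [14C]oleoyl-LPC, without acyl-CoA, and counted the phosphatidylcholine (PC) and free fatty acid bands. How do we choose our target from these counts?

**Best answer:** Seed microsomes already contain a small LPC pool, and the products you see can depend on how far you exceed it. If yours resemble safflower, at around 14 nmol/mg, you added nearly thirty times that pool. This could favour fatty acid release and send you after the wrong enzyme.

Before choosing, quantify your membranes' LPC by TLC and gas chromatography with an internal standard. Repeat the incubation with added LPC, A, matching the resident amount, E. Support for the high-dose shift is slight, so check it across half to five times E.

Count diacylglycerol too, as it is probably made from the new PC. Call their combined counts T and the fatty acid counts H. Transacylation uses two LPC molecules per glycerophosphocholine released, so its share of production is (T/2)/(T/2 + H). Pursue the transacylase if T clearly exceeds 2H at the matched dose, and the hydrolase if it clearly falls short.

For your purification table, calculate amounts using stock specific activity × A/(A + E), or starting activity will read about half its value. This ranking applies in vitro and does not establish flux in seeds.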